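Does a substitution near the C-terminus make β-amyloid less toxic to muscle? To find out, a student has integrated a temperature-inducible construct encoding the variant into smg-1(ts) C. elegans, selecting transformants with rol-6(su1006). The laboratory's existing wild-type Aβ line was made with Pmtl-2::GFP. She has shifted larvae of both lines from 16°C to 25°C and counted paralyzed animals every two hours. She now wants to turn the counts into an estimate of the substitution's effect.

Each count reflects both the peptide and the strain that carries it. With the same inducible muscle construct, Rollers paralyze later than worms marked with intestinal GFP, despite their already abnormal movement.

Let T50 be the time at which half the worms are paralyzed. As rough bookkeeping, write

T50 = B + V + M,

where B is that run's baseline for GFP-marked wild-type Aβ, V is the variant's effect, and M is the delay associated with the Roller marker.

Subtracting the student's two values gives V + M. Because M is expected to be positive, the variant can look protective even when V is zero. A Roller line expressing wild-type Aβ gives B + M, so

V = T50(variant, Roller) − T50(wild-type Aβ, Roller).

She therefore needs that reference, in the same smg-1 background, assayed beside the variant in at least three runs.

She cannot borrow M from another pair. The delay is known from only a few strains in one laboratory, and copy number or integration site may contribute. She can check V by testing whether its sign holds in a GFP-marked pair.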